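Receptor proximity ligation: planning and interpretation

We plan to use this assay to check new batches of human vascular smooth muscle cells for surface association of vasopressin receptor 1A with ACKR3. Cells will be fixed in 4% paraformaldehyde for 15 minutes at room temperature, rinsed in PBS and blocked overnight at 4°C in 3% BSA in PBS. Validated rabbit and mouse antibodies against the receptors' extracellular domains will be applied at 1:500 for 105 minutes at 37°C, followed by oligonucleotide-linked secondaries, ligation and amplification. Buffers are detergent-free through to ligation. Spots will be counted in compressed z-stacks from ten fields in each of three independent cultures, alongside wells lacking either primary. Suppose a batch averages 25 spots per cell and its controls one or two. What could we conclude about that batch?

A spot forms only when two oligonucleotide-linked probes lie close enough to template a DNA circle, which places their targets within roughly 40 nm of each other. The wells lacking either primary show how often spots arise from stray probe binding or amplification. At 25 spots against one or two, the signal is roughly 12 to 25 times that background, and the antibodies' validation supports assigning it to these two receptors.

Calling it a surface signal depends on the reagents staying outside the cell. Paraformaldehyde can make the plasma membrane somewhat leaky, and compressed z-stacks would not distinguish internal spots, so could receptors inside the cell account for the count? The extracellular domains of internal receptors face the lumen of endosomes, the Golgi or the endoplasmic reticulum. To produce a spot there, both primaries and both bulky probes would have to cross the plasma membrane and then a second membrane, followed by the ligation reagents. A brief fixation with no detergent through these steps makes that route inefficient, whereas surface receptors are freely accessible. An occasional damaged cell might contribute some internal spots, but this is very unlikely to explain such a large excess averaged over thirty fields from three cultures.

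Provided the three cultures agree, we can conclude that the batch is positive: its cells carry vasopressin receptor 1A and ACKR3 in close proximity at the surface, as expected if the receptors form complexes. The count serves as a relative measure for comparing batches processed in the same way, and this batch passes our check for surface association.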